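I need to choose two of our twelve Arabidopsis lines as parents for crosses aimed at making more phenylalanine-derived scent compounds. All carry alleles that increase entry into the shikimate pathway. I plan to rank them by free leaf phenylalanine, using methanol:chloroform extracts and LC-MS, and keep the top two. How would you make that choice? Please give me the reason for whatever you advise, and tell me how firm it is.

Protect arogenate first, or you may select for that precursor instead. About half becomes phenylalanine in unbuffered preparations, inflating arogenate-rich Arabidopsis readings up to sixfold. That conversion and arogenate's sensitivity to acid and heat are established; whether your ranking would change needs checking.

Work cold, partition with 1% 2-amino-2-methyl-1-propanol at pH 10, and resuspend in 80% methanol with 1 mM NaOH, leaving 1–5% conversion. Separate the compounds and identify phenylalanine by retention time, because arogenate also gives its ions after the column. Compare split extracts with your usual preparation, and choose parents from the alkaline values.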